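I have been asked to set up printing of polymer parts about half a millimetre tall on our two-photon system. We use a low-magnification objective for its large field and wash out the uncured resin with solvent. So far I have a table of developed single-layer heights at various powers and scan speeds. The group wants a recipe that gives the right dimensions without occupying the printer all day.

My table tells me which exposures survive washing, but it cannot tell me whether one layer will hold on to the next. Predicting height as (N − 1)s + h, for N layers of height h at spacing s, assumes that they hold. Overlapping layers can still come out short, warped or missing, possibly because only the voxel cores cure firmly. The usable spacing may be around a fifth of what the table suggests, although that factor rests on narrow evidence and needs checking with our resin and optics.

So I need developed stacks. I will print blocks as tall as our parts, varying spacing against power at several speeds and taking the spacing below a tenth of the single-layer estimate. Line spacing, substrate treatment and washing will match production. From side views, I will record survival and shape, then plot measured height over design height against spacing.

Stunted blocks call for closer layers, since more exposure is unlikely to repair them. Intact but overly tall ones suggest overcuring. I will take the widest reliably accurate spacing, recover time by scanning faster, and image the first real part before and after development.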